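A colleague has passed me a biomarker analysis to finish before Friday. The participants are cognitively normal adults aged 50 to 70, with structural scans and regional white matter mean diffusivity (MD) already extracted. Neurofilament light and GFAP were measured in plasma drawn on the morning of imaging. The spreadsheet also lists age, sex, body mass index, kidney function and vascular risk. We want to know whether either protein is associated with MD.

Pairing proteins with diffusivity makes me ask whether ventricular size could distort both measurements. That concern arises when concentrations come from CSF. Large ventricles may dilute the protein while fluid in nearby voxels raises MD, creating a negative slope that calls for a refit with head-size-adjusted ventricular volume.

These proteins were measured in plasma. The ventricles don't set the volume in which a blood protein is dissolved, so that dilution route is absent. I'll use the ordinary analysis.

I'll inspect the masks as I would for any diffusion dataset, since fluid at tissue edges can still affect MD. Then I'll check the concentration distributions and log-transform them if needed. For each protein and region, I'll fit MD ~ protein + age + sex + body mass index + kidney function + vascular risk.

After checking residuals and influential points, I'll correct for multiple comparisons and report the coefficients with confidence intervals. Any relationship gets described as a cross-sectional association between a circulating marker and white matter diffusivity.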